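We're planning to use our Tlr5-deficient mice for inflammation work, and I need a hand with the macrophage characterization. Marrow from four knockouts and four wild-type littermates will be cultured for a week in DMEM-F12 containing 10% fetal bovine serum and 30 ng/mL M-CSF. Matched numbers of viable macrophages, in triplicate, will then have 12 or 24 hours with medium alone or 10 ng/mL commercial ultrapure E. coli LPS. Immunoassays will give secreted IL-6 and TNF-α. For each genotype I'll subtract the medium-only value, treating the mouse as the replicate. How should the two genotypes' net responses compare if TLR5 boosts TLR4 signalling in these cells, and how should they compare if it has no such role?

Your immunoassays measure accumulated cytokine regardless of which receptor triggered it, so the first thing to consider is whether flagellin in the LPS could stimulate wild-type cells through TLR5. That would lower the knockout's relative response without any effect on TLR4 signalling. However, ultrapure LPS is stripped of most protein, and even a generous 1% flagellin contamination would supply only 0.1 ng/mL. Mouse marrow-derived macrophages also respond weakly to flagellin at much higher concentrations. Such a trace is very unlikely to add appreciably to the strong response from 10 ng/mL LPS. Any basal genotype difference is handled by your medium-only subtraction.

The opposite risk is that a near-maximal response hides a real boost. Your dose is substantial, and TNF-α may have levelled off by 12 hours. However, a plateau over time still reflects how much was produced, and reduced signalling would generally lower that total. Dose saturation could shrink a modest difference, but there is no particular reason to expect it to erase one in both cytokines.

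If TLR5 boosts TLR4 signalling, you should see lower net IL-6 and TNF-α in the knockouts than in their wild-type littermates, with the knockouts still clearly responding because TLR4 is intact. The gap need not be the same for both cytokines or both times. If TLR5 has no such role, the net responses should be about equal at 12 and 24 hours, within mouse-to-mouse variation. Your design can distinguish these outcomes as it stands.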